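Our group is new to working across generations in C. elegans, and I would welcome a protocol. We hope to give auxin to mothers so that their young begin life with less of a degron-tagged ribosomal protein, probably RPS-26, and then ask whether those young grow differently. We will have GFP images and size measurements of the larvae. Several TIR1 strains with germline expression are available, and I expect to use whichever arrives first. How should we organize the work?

Make sure the one you use is sun-1p::TIR1, because germline drivers are not interchangeable here. It lowers RPS-26 in the hatchlings of treated mothers and slows their initial growth. A gld-1p::TIR1 line gives hatchlings with normal levels, which would leave your question untested. This contrast is known only for RPS-26, from one line of each under differing auxin regimens, so check it afresh if you change targets.

Begin with well-fed animals at 25°C and withhold auxin until L4. Then give 24 hours on plates containing 250 µM IAA, harvest the embryos, and let them hatch away from auxin. Carry untreated mothers of the identical strain alongside, as ribosomal tags themselves reduce size a little.

Next, establish that the offspring are depleted. GFP per pixel at hatching should fall by around a tenth, much as it does after maternal dietary restriction. Measure many larvae, and adjust the dose against this signal if necessary. Should sun-1p give no drop, examine your auxin and degron.

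For growth, photograph individuals at 10-minute intervals and use the period from about 2.5 to 6 hours after hatching. Most of the difference fades during L1.

If you have a reason to prefer another driver, treat it in parallel with sun-1p, giving each its own untreated controls, and measure both hatchlings and maternal distal germlines. A driver that depletes hatchlings can stay. One that doesn't gets a retry at 1 mM and is replaced if nothing changes.

Why the gld-1p line fails is still open: it could be where and when it acts, or how little TIR1 it makes. In your own line, marked distal depletion with normal offspring would favor the first, no depletion anywhere would suggest the second, and a small distal dip would not separate them.

Order sun-1p, and make a confirmed drop at hatching your condition for analyzing growth.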